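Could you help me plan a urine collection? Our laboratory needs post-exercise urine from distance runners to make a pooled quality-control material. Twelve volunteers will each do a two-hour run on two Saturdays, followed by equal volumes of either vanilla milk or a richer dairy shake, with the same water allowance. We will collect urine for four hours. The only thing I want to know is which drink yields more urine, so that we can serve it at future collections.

Compare the collected volumes in the usual way. Randomise the order of the drinks, have each volunteer empty their bladder before drinking, and collect every void, including one at the end of the four hours. For each person, subtract the shake volume of urine from the vanilla milk volume of urine. Report the mean difference with its confidence interval.

A design like yours needs more care when urine is used to infer how much fluid stayed in the body. Flavoured milk is partly malabsorbed after long runs and sometimes causes diarrhoea. Calculating retention from intake and urine then credits the runner with water that left in stool, and it could favour the wrong drink.

Your outcome, however, is the urine itself. Whether a smaller volume reflects water kept in the body or water lost through the bowel, the amount available for your pool is the same. You need no stool correction to answer that question. Go ahead with the paired comparison, and serve the drink that fills the containers more.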